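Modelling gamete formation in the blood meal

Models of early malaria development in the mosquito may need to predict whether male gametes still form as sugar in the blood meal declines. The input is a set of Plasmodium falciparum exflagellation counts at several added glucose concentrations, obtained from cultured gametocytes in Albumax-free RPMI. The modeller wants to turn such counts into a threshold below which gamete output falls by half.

The threshold is only as good as the medium behind the counts, which should contain about 0.1% human serum. With the customary 10%, serum alone provides around 500 µM glucose. The response levels off near 300 µM, so the curve looks flat and the model wrongly ignores sugar. Eliminating serum seems the natural remedy, but exflagellation then becomes inconsistent even at high glucose. An unstable plateau gives an unreliable midpoint. A 0.1% supplement steadies the plateau while adding only about 5 µM to a curve whose midpoint is near 100 µM.

Begin by making buffered, glucose-free RPMI with 10 µL serum per 10 mL, and add 2 g/L glucose to half. Wash mature gametocytes three times at 37°C in the corresponding serum-containing medium. Handling must be quick and uniform, because ATP drops markedly within some 20 minutes of deprivation. Trigger the cells in that medium with 100 µM xanthurenic acid at room temperature, and count centres 20 minutes later. Rounded cells do not qualify, since starved males round up and then stall. Scale each count to a same-culture reference with glucose and 10% serum.

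Next, validate the serum level on three or more independent cultures, testing from 10% down to 0.1% and zero in both media. Accept a level at which glucose dependably gives the reference count and its absence gives none. Adding glucose back only at activation helps to exclude injury from washing.

Finally, hold that level constant across 0 to 0.1 g/L glucose and fit a four-parameter curve. Calculate background as serum fraction × serum glucose + culture glucose × rⁿ, with r the residual fraction per wash and n the number of washes. If this lies well below the rise, add it to the fitted midpoint to obtain the threshold.

The guide values derive from a single laboratory strain and need rechecking for other strains or sera. The threshold describes exflagellation in vitro and does not establish gamete fertility.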